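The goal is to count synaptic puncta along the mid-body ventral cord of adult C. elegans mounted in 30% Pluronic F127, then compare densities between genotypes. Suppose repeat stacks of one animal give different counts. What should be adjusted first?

Adjust the mount, because thresholding cannot repair misaligned slices. Adults crawl roughly 100 µm per five seconds in set gel, and about 25 µm with 40 µm spacers. Add 30 µm polystyrene beads to cold F127, press the coverslip onto one bead layer, and let it set. The nose still moves, but mid-body and tail motion falls to 1–2 µm. Labs' results vary, so run a brief time-lapse with and without compression, comparing movement per stack with punctum spacing. Recount from compressed animals imaged in short sessions.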